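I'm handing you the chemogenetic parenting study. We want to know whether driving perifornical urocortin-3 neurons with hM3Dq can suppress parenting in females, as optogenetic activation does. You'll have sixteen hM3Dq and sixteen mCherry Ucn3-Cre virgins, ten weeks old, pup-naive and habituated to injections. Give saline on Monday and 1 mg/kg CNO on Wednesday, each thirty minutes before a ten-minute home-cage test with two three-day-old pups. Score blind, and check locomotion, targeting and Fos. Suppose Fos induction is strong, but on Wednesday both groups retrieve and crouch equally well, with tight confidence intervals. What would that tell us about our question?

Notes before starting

Equal retrieval and crouching, tightly estimated, would rule out a large effect in these animals on Wednesday. I need to work out how far that stretches towards the question I've been given.

Could the drug simply have failed? The dose and thirty-minute wait are ordinary for hM3Dq, and strong Fos in correctly targeted cells would argue against that. Fos doesn't prove I've matched optogenetic firing patterns, but any shortfall there is part of what I'm testing. Clozapine formed from CNO bothers me little, since the mCherry females get the same dose and I'm measuring locomotion. Injection stress should be small after habituation, and it is shared too.

What I can't set aside is Monday. These females are pup-naive only until the saline test, when each gets ten minutes to sniff, lick and retrieve pups. Virgin mice become more maternal with exposure, and the change can outlast the encounter by days. Every CNO test would therefore be a second meeting, after two days for that learning to consolidate. A pathway able to block a hesitant first approach might have much less hold over a practised response. Ten minutes is brief, so I can't be sure it is enough, but it is as long as the test itself and pushes towards exactly this null. The mCherry group doesn't rescue me, because both groups have had the experience. Faster retrieval on Wednesday would hint at priming without showing what CNO would have done on Monday.

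So I'd read the result as showing that this activation doesn't appreciably suppress parenting in females that have already met pups. It would leave naive females untested, and wouldn't establish that chemogenetics fails where light succeeds. I'm confident of that limit, though much less sure that priming would actually hide an effect.

Since first exposure can't be repeated, I'll give all thirty-two CNO before their first pup test and make hM3Dq versus mCherry on that day the primary comparison. Saline can follow on Wednesday.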